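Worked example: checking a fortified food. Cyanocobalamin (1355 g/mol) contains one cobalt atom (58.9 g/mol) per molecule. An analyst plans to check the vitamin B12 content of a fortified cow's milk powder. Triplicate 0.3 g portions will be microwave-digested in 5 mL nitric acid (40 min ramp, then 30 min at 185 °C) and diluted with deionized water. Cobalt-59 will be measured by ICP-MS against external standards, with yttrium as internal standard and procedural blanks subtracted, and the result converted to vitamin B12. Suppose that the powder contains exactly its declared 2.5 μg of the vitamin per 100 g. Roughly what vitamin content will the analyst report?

Acid digestion destroys the vitamin, so the instrument counts all cobalt alike, whatever its origin. The conversion works only if nearly all the powder's cobalt belongs to B12.

Cobalt is 58.9/1355, or 4.35%, of the vitamin's mass. The declared 2.5 μg per 100 g therefore supplies just 0.11 μg of cobalt per 100 g, or 1.1 μg/kg. Milk also carries other cobalt from the cow's diet, and mineral additives and steel equipment can add more. As a rough estimate, milk powder holds 3–10 μg/kg in total, with wide variation. Procedural blanks remove only cobalt from reagents and handling, while yttrium corrects drift and signal suppression.

Multiplying that total by 23 gives an apparent 70–230 μg/kg of vitamin. The analyst will therefore probably report something of the order of 10 μg per 100 g, several times the true content, although the triplicates may agree well. Checking the label requires extracting the vitamin intact and separating it from other cobalt, for example by HPLC ahead of the ICP-MS.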